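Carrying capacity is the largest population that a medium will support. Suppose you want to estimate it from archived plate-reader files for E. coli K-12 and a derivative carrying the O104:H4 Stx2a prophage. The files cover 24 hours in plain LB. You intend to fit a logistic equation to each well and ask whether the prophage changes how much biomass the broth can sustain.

Plot every well before fitting. Some K-12 lysogens of this phage grow normally in LB, then fall in stationary phase to roughly 10–30% of the parent's final optical density, probably through prophage induction. A logistic growth curve cannot turn downward, so it misreads that loss as low capacity. Any metabolic claim also needs qPCR of phage copies per chromosome in exponential starter and final samples, from fresh cultures if necessary. A decline with a thousands-fold increase points to lysis. Wherever only the lysogen declines, report its peak and subsequent loss instead of a fitted capacity.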